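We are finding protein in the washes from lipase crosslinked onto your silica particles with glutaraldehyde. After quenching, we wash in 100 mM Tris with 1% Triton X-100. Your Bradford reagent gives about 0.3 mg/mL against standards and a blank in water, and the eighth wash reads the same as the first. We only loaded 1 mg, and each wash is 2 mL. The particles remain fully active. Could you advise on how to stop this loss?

You are almost certainly not losing enzyme. The reading comes from the Triton X-100, which at 1% gives a strong colour with Bradford reagent that a water blank does not correct for. Eight 2 mL washes at 0.3 mg/mL would contain 4.8 mg of protein, nearly five times what you loaded. Real leaching would also decline with washing, and your particles remain fully active.

To confirm this, assay some unused wash buffer against your water blank. It should also read about 0.3 mg/mL.

If you need a figure for protein in the washes, use a BCA or detergent-compatible Bradford assay, with the standards and blank made in wash buffer. For BCA, dilute samples and standards about fivefold to limit interference from Tris. Avoid absorbance at 280 nm, where Triton absorbs strongly. For a more sensitive leakage check, test a filtered wash with p-nitrophenyl butyrate alongside a buffer control, since this substrate slowly hydrolyses by itself.

There is no need to change your crosslinking. Two or three Triton washes are normally enough, followed by several in detergent-free buffer, as residual Triton can alter lipase activity. The particles are then ready to use.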